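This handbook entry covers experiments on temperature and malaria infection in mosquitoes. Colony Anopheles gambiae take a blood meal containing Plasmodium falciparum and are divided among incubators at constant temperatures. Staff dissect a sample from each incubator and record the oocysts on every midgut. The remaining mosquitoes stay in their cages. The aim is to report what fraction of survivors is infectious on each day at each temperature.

An established infection can still fail in the heat. In this laboratory pairing, nearly all oocyst carriers develop gland sporozoites at moderate temperatures, but this conversion collapses above 28 °C. At 30 °C, expect oocyst prevalence to overstate infectiousness roughly sevenfold.

1. Write the infectious fraction as p(t) = O × C × F(t). O is oocyst prevalence, C is conversion, and F(t) is the fraction of successful infections completed by day t. Temperature affects each differently. Handle mortality separately.

2. Dissect glands from 10–60 mosquitoes daily until prevalence levels off, because the plateau, O × C, reveals conversion. Development is mostly complete within two weeks at 30 °C but takes about ten at 17 °C. Near the extremes, use larger samples and one-degree spacing to catch steep changes.

3. Fit oocyst counts and gland results jointly so their uncertainties carry through, treating gland positives as binomial with probability p(t). Use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. Here μ and k are the mean and dispersion parameters of zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times.

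4. Fit each temperature alone before choosing pooled curves, such as separate logit-quadratics for O and C. A shared curve could hide the collapse.

5. Check C against plateau gland prevalence divided by oocyst prevalence. Prevalence that is still rising means delay, while a low plateau means failure.

6. If glands are unavailable, borrow C from a matching temperature and propagate the uncertainty in both O and C. Early losses are not counted twice, because C applies only to oocyst carriers.

Evidence is thin at 30 °C and weaker still for a decline in the cold, so check glands at both extremes. Remeasure for other species, field populations or fluctuating temperatures. Sporozoite presence does not measure transmission per bite.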